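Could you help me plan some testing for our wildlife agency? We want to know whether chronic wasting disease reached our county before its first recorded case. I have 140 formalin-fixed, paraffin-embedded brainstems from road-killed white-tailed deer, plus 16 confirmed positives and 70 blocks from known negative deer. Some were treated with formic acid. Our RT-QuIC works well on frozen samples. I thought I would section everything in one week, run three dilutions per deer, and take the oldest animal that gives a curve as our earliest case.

That rule would let one false reaction rewrite your timeline. Unlike frozen brain, dewaxed brain usually amplifies at 10⁻² and 10⁻³, but negatives may react there as well. Laboratories vary, and nobody knows whether cutting practice explains that. I would proceed as follows.

1. Budget two new blades per block. Discard the exposed face with the first and take your sections with the second. Otherwise an infected deer can contaminate those cut after it.
2. Dewax all samples identically and prepare 10% homogenates. Count these as 10⁻¹ tissue, so a further 1:1,000 makes 10⁻⁴. Match controls for formic acid, which weakens seeding.
3. Reserve some known blocks for validation. Titrate the rest from 10⁻² through 10⁻⁸, keeping weak positives and several dozen negatives in the panel.
4. If a negative reacts, recut it with two new blades and retest before deciding anything. Contamination could otherwise push you into diluting further than necessary.
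5. Pick the one dilution giving the clearest gap between groups. Begin with 10⁻⁴ in PBS with 0.1% SDS and N-2 supplement, adding 2 µL to 98 µL of reaction mix in each of four wells. This starting point rests on one laboratory's human material. Your deer and substrate may differ, and early infections may need more tissue.
6. At that dilution, with reader settings unchanged, average each deer's well maxima. Your cutoff is the mean of the negative deer's averages plus five standard deviations. A positive must exceed it and have at least two rising wells.
7. Check these rules on the reserved blocks, then run the roadkill.
8. Where just one well rises, add four and weigh all eight together. Also recut suspect deer, particularly your earliest apparent case. Random signal may vanish on a rerun, whereas carry-over can reappear even in new homogenate.
9. Seek immunohistochemical confirmation for any deer reacting only at loads above your chosen one before letting it change the arrival date.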